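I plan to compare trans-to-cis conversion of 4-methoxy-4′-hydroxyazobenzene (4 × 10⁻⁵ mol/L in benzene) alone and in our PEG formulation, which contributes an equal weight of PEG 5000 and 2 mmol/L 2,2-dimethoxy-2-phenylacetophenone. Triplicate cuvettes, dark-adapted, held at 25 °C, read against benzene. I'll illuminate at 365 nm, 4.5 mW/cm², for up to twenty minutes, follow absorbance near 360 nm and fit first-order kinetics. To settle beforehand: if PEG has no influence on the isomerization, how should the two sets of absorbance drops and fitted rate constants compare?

The 2,2-dimethoxy-2-phenylacetophenone (DMPA) in the formulation is a radical photoinitiator that cleaves under 365 nm light. It is present at fifty times the dye concentration, and only in the PEG cuvettes.

Could it drive enough side chemistry to matter? The dye alone should mainly isomerize reversibly at this intensity. However, in a 1 cm cell, DMPA contributes roughly 0.2–0.4 absorbance near 360 nm against about 1 for the dye, and a benzene blank does not subtract it. The lamp supplies roughly 0.8 mmol of photons per litre per minute. Even if DMPA captures only a tenth, it can generate radicals comparable in amount to the dye within about a minute. These can attack the phenol or azo group and bleach the dye irreversibly. DMPA also competes for light, and its own absorbance changes as it forms photoproducts.

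The two sets therefore should not be expected to match, even if PEG does nothing. The dye alone should settle at a photostationary plateau. The formulation will start higher and probably keep drifting, with a different drop and a fitted constant that mixes several processes. Screening slows isomerization while bleaching adds absorbance loss, so I cannot predict which way that constant will shift.

To test PEG, I'll compare dye alone with dye plus PEG without DMPA, checking for steady isosbestic points and full recovery in the dark. That pair should agree within error if PEG has no influence.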